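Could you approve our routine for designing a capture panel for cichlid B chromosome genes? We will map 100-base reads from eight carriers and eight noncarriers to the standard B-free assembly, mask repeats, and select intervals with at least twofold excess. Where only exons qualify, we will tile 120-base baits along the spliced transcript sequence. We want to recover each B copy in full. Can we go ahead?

Your design lets a similarity test decide which parts of an unknown object exist. Such tests pass over parts that have changed, and the object appears smaller than it is. In scabies diagnosis, someone searching a slide for intact mites can likewise pass over severed legs as debris and record nothing.

For you, the searcher is the aligner, and the overlooked pieces are introns too different from the assembly for short reads to map. You would underestimate those genes' lengths, order baits across exon junctions that the B does not contain, and leave its real introns untargeted.

Hold the order until the structures are known, because amplification seen only in exons can come from a complete duplicate as well as a retrocopy. Obtain long reads from a carrier and a noncarrier and align them genomically. Where excess coverage extends through introns rich in variants, design baits from the carrier's own sequence. Where it doesn't, keep the candidate, as standard NGM-LR or BLASR settings can miss genuine retrocopies. Make a separate pass with a splice-aware aligner, including clipped and unmapped reads, and use the spliced design only where genomic reads join the exons directly.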